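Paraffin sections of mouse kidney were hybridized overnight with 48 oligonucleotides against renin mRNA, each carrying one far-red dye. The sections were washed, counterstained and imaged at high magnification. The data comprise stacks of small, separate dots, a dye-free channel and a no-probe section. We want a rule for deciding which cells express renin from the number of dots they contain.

Keep the staining as it is, count dots per cell, and set a cutoff above background. This follows from how the dots arise.

Suppose a cell contains N transcripts, each detected with probability p. Autofluorescence and stray probes contribute B dots, and any amplification reagents contribute A false dots. The expected count is then C = pN + B + A.

In hybridization chain reaction, A can matter. Hairpins left on paraffin sections overnight at 60 nM can give false signal, probably by sticking or polymerizing without an initiator. Shortening that reaction dims real dots and can reduce p, which is the reason to try 6 nM overnight instead.

Here the dyes are attached directly to the probes, and the overnight step was only hybridization. There are no hairpins to dilute, so A = 0 and C = pN + B.

A nonexpressing cell therefore shows only B. Exclude cells that glow in the dye-free channel, count within expanded nuclear outlines, and place the cutoff at the upper tail of counts in known negative cells. Use the no-probe section to gauge autofluorescent dots, and confirm that positive cells lie mainly beside glomeruli.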